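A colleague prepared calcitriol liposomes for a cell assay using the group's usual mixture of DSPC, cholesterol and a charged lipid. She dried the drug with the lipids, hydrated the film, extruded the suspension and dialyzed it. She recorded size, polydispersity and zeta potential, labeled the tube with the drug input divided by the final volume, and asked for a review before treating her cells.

Calcitriol retention in these preparations depends heavily on the main phospholipid. With cholesterol present, saturated DSPC keeps roughly 2% through extrusion and dialysis, while unsaturated DOPC keeps roughly 60%, whether the surface is positive or negative. Her label is therefore likely to be about fifty times too high. Her physical measurements would look similar at either loading.

Unless she needs a rigid bilayer, she should remake the batch with DOPC. She should sample before extrusion and after dialysis, and assay drug and lipid by reversed-phase chromatography. Dividing the final drug concentration by the initial one, with a correction for volume, gives the fraction retained. The same ratio for lipid shows whether whole vesicles were lost.

The label should carry the measured concentration, because the expected percentages are thinly supported and poorly loaded batches vary widely. Before treating cells, she should confirm that her top dose needs a tolerable amount of suspension, and add both free calcitriol and lipid-matched empty vesicles as controls.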